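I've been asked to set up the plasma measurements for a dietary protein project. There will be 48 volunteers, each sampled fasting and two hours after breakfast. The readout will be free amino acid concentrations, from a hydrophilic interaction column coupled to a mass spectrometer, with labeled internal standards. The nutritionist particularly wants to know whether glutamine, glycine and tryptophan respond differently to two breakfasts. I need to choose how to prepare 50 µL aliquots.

Most people would start with a plain cold acetonitrile precipitation, and for this job that is the correct choice.

I would do something different for untargeted reversed-phase profiling. There, acetonitrile alone leaves plasma signals weaker and less repeatable, and bringing the sample to 1% formic acid first improves both. But I am measuring free amino acids by hydrophilic interaction chromatography. In that assay the acid brings no gain in signal, and it lowers glycine, phenylalanine, tryptophan and glutamine. Three of those are the very compounds the nutritionist cares about most.

So I'll add the labeled standards to each 50 µL aliquot, follow with 200 µL of cold acetonitrile and vortex. The tubes will chill for 30 minutes and then spin at 16,000 × g for 15 minutes at 4 °C, after which I'll collect the supernatants. Calibrators, blanks and pooled controls will go through the same steps, and each volunteer's two samples will stay in one batch. I'm writing the protocol with plain acetonitrile.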